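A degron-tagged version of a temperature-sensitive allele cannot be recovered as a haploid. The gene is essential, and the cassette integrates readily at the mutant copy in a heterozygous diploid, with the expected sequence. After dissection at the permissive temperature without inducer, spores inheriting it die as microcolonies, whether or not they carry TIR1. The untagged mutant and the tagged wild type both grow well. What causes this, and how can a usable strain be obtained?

The likeliest cause is that the tag and the mutation each partly impair the protein, and together leave too little activity for life. Death without TIR1 excludes leaky TIR1-dependent degradation, and the microcolonies reflect spores using up inherited wild-type protein.

I would work from the diploid in this order:

1. Dissect again at 18 to 20°C, including plates with 1 M sorbitol, since either can stabilize a marginal protein. Allow at least a week.
2. In parallel, introduce the wild-type gene on a URA3 CEN plasmid and dissect to obtain covered haploids. Failure on 5-FOA confirms lethality, and gives you a quick assay for rescue conditions.
3. If a known suppressor partly bypasses the gene's essential function without masking what you want to measure, introduce it and dissect again. For example, CDC14-TAB6-1 keeps degron-tagged dbf2-2 dbf20Δ cells alive by loosening Cdc14's nucleolar anchoring. Check that induction still stops growth, and carry the bypass in every control, since it can change the arrest.
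4. Try a flexible linker and no extra epitopes, or move the degron to the other terminus. Shortening it alone is not a dependable fix. Keep the native promoter and terminator, because a cassette's replacement 3′ UTR can lower expression.
5. Compare tagged mutant and tagged wild-type protein by western in heterozygous diploids. A weak mutant band favors trying a second copy or stronger promoter, whereas normal abundance favors moving the tag.

If nothing rescues it, use the tagged wild type for depletion. To study the mutant protein, add an untagged ts copy to that strain, deplete the wild type with auxin, and then shift the temperature. Resequence and backcross any rare healthy survivor, as it may be a revertant or carry a suppressor.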